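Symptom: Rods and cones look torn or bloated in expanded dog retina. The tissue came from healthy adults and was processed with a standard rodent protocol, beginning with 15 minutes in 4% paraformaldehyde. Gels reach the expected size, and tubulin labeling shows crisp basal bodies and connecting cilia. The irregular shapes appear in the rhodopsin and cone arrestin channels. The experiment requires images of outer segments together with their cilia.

Likely cause: The tissue is underfixed. Outer segment membranes probably need more stabilization than ciliary microtubules, so good tubulin staining and full gel expansion do not rule this out. Reducing fixation to encourage even swelling goes in the wrong direction.

Remedy: Start again with new eyecups, allowing 3 hours in 4% paraformaldehyde plus 24 hours in 2% before punching. Anchor and gel normally, and keep SDS denaturation at 95°C for 90 minutes. The added fixation should neither noticeably reduce expansion nor relocate centrin or CEP290. If fresh eyes are unavailable, use 20 µm cryosections of similarly fixed tissue, accepting mild damage.

Verification: View both outer segment markers beside an unexpanded section and look for remaining tears or bulges. Then divide the gel's final diameter by its original diameter, which should give roughly 4.2.

Limits: These times are a working starting point and have not been optimized. If a label becomes faint, run short and long fixation side by side. Do not assume the recipe transfers to other fixatives or cultured cells.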